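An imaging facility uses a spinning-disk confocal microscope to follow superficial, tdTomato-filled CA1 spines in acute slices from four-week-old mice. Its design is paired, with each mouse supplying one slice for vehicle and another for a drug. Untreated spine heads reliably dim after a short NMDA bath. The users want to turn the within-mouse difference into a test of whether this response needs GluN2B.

A freely diffusing fluorophore reports volume. Let F be integrated spine fluorescence after background subtraction and brightness correction, and F₀ its baseline mean. Volume loss is then L = 1 − F/F₀, evaluated 50–60 minutes after NMDA. Each mouse contributes one difference, D = L(vehicle) − L(drug).

D can reveal a GluN2B requirement only if the drug interrupts a step that causes L. Those steps include agonist binding and signaling through the GluN2B tail, but not ion flow. Ro 25-6981 reduces current allosterically while sparing this signal, so it gives D near zero even with the current halved. Neither pairing nor different optics can repair that.

The drug must therefore compete for the GluN2B glutamate site. Use 2 µM conantokin-G, starting 40 minutes before the baseline and continuing through the last stack. Exclude recordings with fitted baseline drift above 7%, and test mean D against zero across mice. GluN2B dependence predicts that D will account for most of the vehicle loss. This cannot identify the receptor assembly, because the peptide also inhibits receptors containing both GluN2A and GluN2B.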